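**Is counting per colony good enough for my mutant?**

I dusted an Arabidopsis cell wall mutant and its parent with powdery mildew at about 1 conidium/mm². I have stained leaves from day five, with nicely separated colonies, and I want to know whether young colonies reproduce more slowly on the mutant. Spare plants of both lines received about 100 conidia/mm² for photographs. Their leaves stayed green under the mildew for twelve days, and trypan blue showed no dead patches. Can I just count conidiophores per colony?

**Best answer**

Yes. A sparse, early count can miss resistance when a mutant develops yellowing or necrosis days after infection, because light inoculation may delay that response until after harvest. Such mutants need about 100 conidia/mm² and counts per mm² on day seven, with a sparse set for comparison.

Your heavily inoculated plants stayed green and alive well beyond that point, so this concern does not apply. Count conidiophores on your isolated day-five colonies, average within each plant, and compare genotypes using plants as replicates. Then confirm with an independent inoculation.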